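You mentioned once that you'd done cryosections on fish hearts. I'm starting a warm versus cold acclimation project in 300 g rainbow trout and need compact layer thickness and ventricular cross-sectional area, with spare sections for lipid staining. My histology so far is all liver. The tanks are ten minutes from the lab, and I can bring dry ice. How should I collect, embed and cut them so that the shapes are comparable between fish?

I'd relax every heart in KCl, fill the ventricle gently with diluted OCT and freeze it in a standard orientation. Contraction and collapse can otherwise swamp an acclimation effect, and frozen sections preserve the lipid that paraffin processing removes.

At the tanks, kill each fish by your approved method, record mass, length and sex, and remove the heart with the bulbus attached. Let it clear itself briefly in saline, then transfer it to saline containing about 100 mM KCl on wet ice. Ten minutes in transit is fine, so embed in the lab, keeping delays similar and alternating groups.

Blot and weigh the heart, trimming each the same way. Pass a blunt cannula through the bulbus into the ventricle and slowly introduce 1:1 OCT and saline until it just regains its pyramidal shape. It takes very little, as the interior is mostly spongy muscle. Embed in neat OCT with the apex to base axis vertical and the same face towards a marked side of the mould. Freeze in isopentane cooled with dry ice and store wrapped at -80 °C. Crushed dry ice alone works, with more ice crystal damage.

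Equilibrate blocks for 30 minutes and cut transversely at 10 µm and about -20 °C. Measure ventricular length before embedding so you can track your depth and sample at the halfway point. Stain three spaced sections with H&E and measure blind, averaging compact thickness at eight or more evenly spaced points. Trace total and compact areas too, since thickness varies around the corners. Freeze adjacent slides for Oil Red O, using formalin fixation and an aqueous mountant.

Practise on two spare fish first. If shapes still vary, fix the relaxed hearts overnight in 4% paraformaldehyde and sink them in 30% sucrose before embedding. This preserves lipid and holds shape better, but shrinkage means using one method throughout. Record gonad mass as well, because maturing males develop larger ventricles.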